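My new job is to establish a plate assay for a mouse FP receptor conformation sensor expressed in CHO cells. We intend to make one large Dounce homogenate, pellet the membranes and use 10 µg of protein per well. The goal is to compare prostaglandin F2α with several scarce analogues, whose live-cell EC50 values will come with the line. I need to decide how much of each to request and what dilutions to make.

All the numbers I could order from will describe receptors in living cells, and none of my wells will contain a living cell. An affinity is measured on a protein together with its surroundings. Once those are disturbed it may differ, even if the sensor reports receptor shape with no signalling cascade in between.

If homogenization weakens binding here, an order based on the live-cell figures will buy only the bottom halves of my curves. I might then report poor efficacy for good analogues, with no compound left to correct the mistake.

Several prostanoid receptors can lose affinity when HEK293-derived cells are permeabilized or freeze-thawed, and keeping the buffer constant doesn't stop it. The main evidence is from one laboratory, with mixed results elsewhere. Since the cause is unknown, I can't reason out whether FP in a CHO homogenate will follow. I can only suspect it and look.

I'll provisionally allow for EC50 values 10 to 30 times higher. Before requesting the analogues, I'll run the readily available prostaglandin F2α on membranes and intact cells on the same day, at eight half-log concentrations from 0.3 to 1,000 times its live-cell EC50. I'll examine raw amplitudes and require a plateau in each before normalizing. The measured shift will guide my order, but the analogues needn't all move equally, so I'll ask for enough to run that wide series once for each, as far as solubility allows.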